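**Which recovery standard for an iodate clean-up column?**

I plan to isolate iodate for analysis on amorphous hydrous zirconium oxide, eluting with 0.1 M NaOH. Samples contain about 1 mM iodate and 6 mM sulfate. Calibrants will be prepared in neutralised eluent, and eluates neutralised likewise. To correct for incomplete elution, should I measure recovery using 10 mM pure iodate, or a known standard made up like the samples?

**Best answer**

The eluent's effect on detector response is covered by your matched calibrants.

A recovery correction, though, transfers a loss from one solution to another. This fails when the solution determines how much binds irreversibly, as it can when concentration or competition changes. Your pure standard differs in both, and would probably lose more than your samples. Correcting for 85% elution when they really give 100% inflates every result by about 18%.

On this oxide, alkali-resistant iodate appears after concentrated, competitor-free loading and mostly disappears with feeds like yours, probably helped by sulfate competing for the retaining sites. You can't treat it as a constant factor or a constant loss per gram.

Use the second standard, matching iodate, sulfate, pH and loaded volume. Measure any iodate passing through, rinse briefly, elute until release is negligible, and divide release by the amount bound. Give standards and samples columns with the same history, since fresh oxide can return less.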